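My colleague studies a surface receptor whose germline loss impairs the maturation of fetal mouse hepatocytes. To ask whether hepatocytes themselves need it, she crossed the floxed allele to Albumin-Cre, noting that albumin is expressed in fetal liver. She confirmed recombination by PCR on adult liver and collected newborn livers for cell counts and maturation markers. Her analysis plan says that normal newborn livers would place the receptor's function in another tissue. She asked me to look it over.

That conclusion would be unsafe, because nothing in the plan shows that the receptor is gone when fetal cells need it. Albumin-Cre recombination builds up gradually and is often incomplete at birth. Adult PCR reports where excision ends up, and says nothing about protein left in the fetus. Thymic iNKT cells illustrate the danger: they are scarce in germline Il2rb knockouts but develop normally with PLZF-Cre, which deletes late and leaves some receptor behind.

I recommend five additions, of which the first two matter most.

1. Determine the deleted fraction in hepatocyte-lineage cells before, during and after the affected fetal step. Use a reporter in the floxed allele if there is one. Otherwise, genotype sorted cells, since fetal liver is full of blood cells.
2. Stain for the receptor at those ages. Subtract background fluorescence from both deleted cells and stage-matched controls, then divide the first value by the second. Expect the germline defect only if most cells lose the protein ahead of the step that requires it.
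3. Follow deleted and intact cells in the same livers. If deleted cells become rarer with maturity, escapees may be replacing them. If they become commoner, deletion is probably ongoing and tolerated.
4. Test a downstream response to ligand, and count cells separately. Reduced signalling need not mean reduced numbers.
5. Process germline nulls in parallel, and consider an earlier driver, validated in the same way. The nulls alone cannot prove a role within hepatocytes.

The cross could still give a strong phenotype if this allele excises readily, the receptor turns over quickly, or mature cells need it continuously. Only these measurements can tell her.

I would rewrite the planned conclusion to say that normal livers tolerate the reduction achieved. While receptor remains, she cannot separate sufficient residual signalling from a requirement that has already passed.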